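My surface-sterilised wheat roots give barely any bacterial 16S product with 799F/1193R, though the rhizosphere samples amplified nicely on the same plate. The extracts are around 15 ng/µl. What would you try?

My best bet is too little bacterial template. Nearly all of that 15 ng/µl is wheat DNA, and the rhizosphere results clear your reagents. Root inhibitors come next, followed by overly harsh sterilisation.

To separate these, run a few extracts neat, at 1:5 and at 1:20, then spike each into a rhizosphere DNA that worked. If dilution helps or the spiked reaction fails, you have inhibition, so add BSA at 0.4 µg/µl or do a bead clean-up.

If the spike amplifies, use 30 to 60 ng per 25 µl reaction and 35 cycles, annealing at 53 to 55 °C, and pool triplicates. Gel-purify the bacterial band at roughly 400 bp, since the mitochondrial product runs near 800 bp, both plus any adapters. A strong upper band alone also points to scarce bacteria.

Should it stay faint, re-extract with liquid nitrogen grinding followed by 0.1 mm bead beating to release more bacterial DNA. Bleach can penetrate fine roots and destroy DNA, so on fresh material try 1% hypochlorite for one to two minutes with five rinses, or washing and sonication.

The fallback is nested PCR, with about 25 cycles of 799F/1392R and then 15 of 799F/1193R. Sequence your extraction blanks too, because contaminants amplify readily at this depth of cycling.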